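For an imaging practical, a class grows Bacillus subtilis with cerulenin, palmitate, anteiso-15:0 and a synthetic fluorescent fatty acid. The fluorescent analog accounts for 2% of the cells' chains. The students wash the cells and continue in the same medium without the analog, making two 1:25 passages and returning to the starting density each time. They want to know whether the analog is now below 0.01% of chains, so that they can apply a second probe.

1. What does dilution predict for the analog?

Multiply its starting share by D^(-n), where D is the dilution factor and n is the passage count. Here, 2% divided by 625 is 0.0032%, about a third of the limit.

2. When would that calculation be too optimistic, and is this such a case?

It is only a best case for chains that cells can produce themselves, since synthesis might continue despite cerulenin. Removing those can take several more passages than predicted, and it requires GC/MS at each passage plus an inhibited control without fatty acids. The fluorescent analog is synthetic, however, and has been withdrawn from the medium. The bacteria cannot make more, however well or poorly the inhibitor works. Breakdown or loss to the medium could only lower the amount in the cells.

3. What should the class do next?

The students should apply the second probe without further passaging. They can record that the first probe is calculated to be at most about 0.003% of chains, a figure that describes the analog alone.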